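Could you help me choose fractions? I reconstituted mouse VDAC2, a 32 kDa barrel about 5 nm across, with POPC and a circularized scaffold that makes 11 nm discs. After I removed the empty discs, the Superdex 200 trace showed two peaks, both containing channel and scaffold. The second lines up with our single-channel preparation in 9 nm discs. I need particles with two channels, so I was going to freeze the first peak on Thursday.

Freeze both separately, and treat the second as your likelier two-channel sample. The closed belt caps the perimeter, so another barrel gets in by displacing lipid. Two barrels span 10 nm, while your bilayer spans about 9 nm, so expect a compact, oval, lipid-poor particle. It can elute after the single-channel disc, even alongside single channels in a smaller scaffold, which makes your 9 nm match useless for counting. Evidence for this reversal is limited, so count barrels in cryo-EM class averages from each peak before committing to a full collection.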